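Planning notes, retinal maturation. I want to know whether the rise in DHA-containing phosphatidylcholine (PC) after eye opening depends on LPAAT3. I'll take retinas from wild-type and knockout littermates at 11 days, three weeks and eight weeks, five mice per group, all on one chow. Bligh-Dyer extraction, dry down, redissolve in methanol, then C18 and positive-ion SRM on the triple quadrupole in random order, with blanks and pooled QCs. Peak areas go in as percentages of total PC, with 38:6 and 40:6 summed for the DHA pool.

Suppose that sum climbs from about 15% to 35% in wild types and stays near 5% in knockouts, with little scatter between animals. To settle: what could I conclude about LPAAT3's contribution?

The SRM transitions identify PC by total carbons and double bonds, so 38:6 and 40:6 are not strictly specific for DHA. Besides 16:0/22:6 and 18:0/22:6, they could include 18:2/20:4, 18:1/20:5 or 18:1/22:5. Could those account for the result?

They would have to make up much of a 20-point rise, reaching a substantial share of all retinal PC. That is implausible in this tissue. Photoreceptor membranes are exceptionally rich in DHA, the saturated/DHA pairs dominate these two peaks, and the alternatives are minor species. All the mice also eat the same chow. Even if the entire 5% in knockouts were other isomers, with a similar background in wild types, the wild-type DHA pool would still climb from about 10% to 30%, and the knockout depletion would be more complete than it appears. Resolving the isomers would not change the interpretation, so the sum is adequate. I'll label the peaks by sum composition and describe them as predominantly DHA-containing.

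Wild types gain about 20 percentage points while knockouts gain essentially none, and the gap widens from threefold at 11 days to sevenfold at eight weeks. With littermates, randomised injections and little scatter, five mice per group is ample for an effect this large. I'll plot individual animals and test the genotype-by-age interaction. The values describe PC composition, so I'll word the result as a share of total PC.

The pattern fits LPAAT3 placing DHA into phosphatidic acid, upstream of PC synthesis. The difference at 11 days shows that it already contributes before eye opening, while the residual 5% reflects other routes or other isomers.

The conclusion would be that LPAAT3 is required for essentially all of the maturational rise in these DHA-containing species as a share of retinal PC, and that roughly 85% of their adult share depends on it.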